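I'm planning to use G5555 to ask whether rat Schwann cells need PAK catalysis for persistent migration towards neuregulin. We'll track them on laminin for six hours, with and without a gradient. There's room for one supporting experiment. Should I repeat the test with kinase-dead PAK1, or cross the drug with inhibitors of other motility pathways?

Your drug and your mutant both preserve the target's binding surfaces. Whenever a stalled protein causes trouble through those surfaces, chemistry and genetics can give the same wrong answer. Stalled PAK seems to do so in fibroblasts, scaffolding excessive PI3K signalling. In your cells, that could make catalysis look essential when it isn't.

Take the second option, and make PI3K the pathway, since blocking it can restore the fibroblast gradient response. Results are mixed across labs, with phospho-AKT falling in some cancer lines, so first check what G5555 does to phospho-AKT, cortactin rings and spreading in Schwann cells.

Then compare vehicle, G5555, 10 µM LY294002 and both, added an hour before tracking. Make sure that the pair suppresses any excess signalling and leaves PAK inhibited. If LY294002 alone abolishes the gradient response, this test can't decide. If it doesn't, attribute to lost catalysis, tentatively, only the defect that G5555 still causes on top of it.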